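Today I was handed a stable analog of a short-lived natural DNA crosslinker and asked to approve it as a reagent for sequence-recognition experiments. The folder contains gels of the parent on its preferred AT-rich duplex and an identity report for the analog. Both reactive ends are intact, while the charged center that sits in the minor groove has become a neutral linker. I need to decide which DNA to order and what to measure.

My first instinct is to expect the same preference, only weaker. But I should ask what that center did at each site. As a cationic hydrogen-bond donor, it plausibly favored the AT-rich groove and clashed with guanine amino groups. Removing it takes away help at one site and a penalty at another. The remaining scaffold has its own preferences, so the order could reverse. If I used only the native duplex, I might call an active compound dead.

First, I will order matched duplexes with one candidate site each, because overlapping sites can inflate yield. I need GC substitutions at central, reacting and flanking positions, singly and doubly, since a single change may be tolerated.

Second, both compounds go across the entire panel, with fresh parent and untreated controls. I will match buffer and pH wherever possible.

Third, I will find each compound's best substrate and choose an exposure that leaves it unsaturated. From denaturing gels, I will calculate crosslinked intensity divided by crosslinked plus uncrosslinked intensity. Their effective doses differ, so I will rank sites within each compound and compare the orders. This is the decisive comparison.

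Fourth, I will locate the reacting bases by heat depurination, piperidine cleavage and fragment analysis on sequencing gels. I will include samples without crosslink bands, since they could carry adducts on just one strand.

Fifth, I will compare the intact crosslinked duplex's added mass with the expected value, remembering that isomers weigh the same.

I will approve the analog only if rankings and reaction sites agree, including where the parent fails. I should not presume reversal, either. The evidence for it is slight, and the structural argument explains tolerating GC better than preferring it. If my rankings differ, I must consider assay conditions and other forms of the analog in the stock before blaming the linker alone.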